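A biochemist naturally assumes that if one protein pulls down another, the second will pull down the first. Yet real partners in membrane complexes often come down together in just one direction, possibly because a tag is buried or subunits separate. Insisting on both directions rejects true members.

More generally, when supporting evidence is made compulsory, the genuine cases unable to supply it vanish together.

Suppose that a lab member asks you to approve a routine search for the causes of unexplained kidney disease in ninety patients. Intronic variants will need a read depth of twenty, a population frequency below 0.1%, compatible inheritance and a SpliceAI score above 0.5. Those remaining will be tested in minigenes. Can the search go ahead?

The score requirement acts like the compulsory reverse pull-down: passing is encouraging, but failing does not clear a variant. Most known pathogenic branchpoint variants fall below 0.5, so this search would make them seem rarer than they are. Why they score poorly is unsettled. Unlike the pull-down rule, a cutoff can be eased gradually, but that is insufficient because a real defect can score zero. Approve the plan with these additions.

1. Run BPHunter on everything passing the depth, frequency and inheritance filters, and keep branchpoint hits scoring at least 3 out of 10.
2. Put whole-motif deletions and changes at the branchpoint or its −2 position first. Count conservation only as a bonus.
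3. Separately flag new acceptor dinucleotides between the branchpoint and natural acceptor, including weak ones.
4. Confirm that published examples of both classes come through.
5. Set aside minigenes for both, and never reorder the merged list by SpliceAI.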